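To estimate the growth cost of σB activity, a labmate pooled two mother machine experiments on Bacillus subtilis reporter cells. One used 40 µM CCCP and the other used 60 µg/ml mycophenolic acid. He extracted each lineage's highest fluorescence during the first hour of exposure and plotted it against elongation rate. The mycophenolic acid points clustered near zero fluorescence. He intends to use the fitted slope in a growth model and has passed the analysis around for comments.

The slope should not go into the model yet, because the first hour captures only one drug's response. CCCP produces a temporary signal that is half-maximal at about 20 minutes. Mycophenolic acid produces a lasting one that is half-maximal at about 190, so those points describe cells that have hardly begun to brighten.

He needs a mycophenolic acid recording of at least ten hours, sampled every ten minutes and corrected for tubing delay. He should divide the mean baseline-subtracted signal by its maximum and locate a level stretch above 0.9. This probably lies 6–8 hours in, though his own curve must settle that, since the timings come from one setup.

Each lineage's score is its average over four to six frames there, minus its starting fluorescence. Elongation should come from the same frames. CCCP should be scored at its peak and fitted separately.

He should also check whether dying or crowded cells drive either fit, and run DMSO and ΔrsbP controls, because both drugs can slow growth without σB.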